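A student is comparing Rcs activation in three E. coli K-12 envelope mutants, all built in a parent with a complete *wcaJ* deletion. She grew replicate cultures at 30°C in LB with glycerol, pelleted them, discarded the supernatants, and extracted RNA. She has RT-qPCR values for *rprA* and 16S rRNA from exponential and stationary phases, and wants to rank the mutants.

**1. Most people would first calculate fold changes from these values. How is that done?**

Subtract the 16S Ct from the *rprA* Ct for each sample. Then subtract the corresponding difference for the parent in the same growth phase, giving ΔΔCt. With amplification efficiencies near 100%, relative expression is 2^(−ΔΔCt).

**2. When could capsule make such a harvest misleading, and could it do so here?**

Cells carrying anchored colanic acid can stay suspended during a spin, so discarding the liquid can remove the cells of interest. Such strains may look only slightly mucoid, because conspicuous slime can mostly be shed polymer. However, WcaJ performs the first step in assembling colanic acid, and every strain here lacks it. None has any of this polymer to anchor or shed.

**3. What should the student do?**

She should use the RNA data as collected and rank the mutants by fold change within each phase, showing the variation among replicates. The *rprA* transcript reports Rcs activity without capsule synthesis, so she needs no sedimentation test or polymer fractionation.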